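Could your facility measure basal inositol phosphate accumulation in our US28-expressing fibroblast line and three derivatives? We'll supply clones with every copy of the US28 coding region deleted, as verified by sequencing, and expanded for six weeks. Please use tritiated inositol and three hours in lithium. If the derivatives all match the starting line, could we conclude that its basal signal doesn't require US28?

Before accepting an unchanged output as evidence that a component is dispensable, we ask whether a remnant could be sustaining it. Pathways that approach their maximum on very little input can hide even a deep depletion. US28 is a case in point: about half its constitutive signal outlasts a 90% reduction, probably because little receptor is needed to saturate a later step. A missing band would therefore not persuade us.

However, that explanation needs some receptor to remain. Your clones have no gene from which to make it, and six weeks of growth will have cleared the old protein.

So yes, the ordinary reading would hold. We'll run the standard assay and divide counts by total incorporated label. If the values agree within tight limits, you can conclude that these cells maintain that signal without US28.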